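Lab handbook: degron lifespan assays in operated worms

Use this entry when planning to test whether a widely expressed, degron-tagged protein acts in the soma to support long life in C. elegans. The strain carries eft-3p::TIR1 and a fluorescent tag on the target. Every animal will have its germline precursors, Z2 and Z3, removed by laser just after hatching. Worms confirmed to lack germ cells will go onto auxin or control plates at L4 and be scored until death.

The natural first approach is to compare survival with and without auxin and attribute the difference to the soma, and here that is correct. In intact worms, prolonged auxin with eft-3p::TIR1 can also deplete germline protein. Results differ between labs, so intact animals need their germ cells checked under your own conditions. These animals have no germ cells when treatment begins, which leaves no germline protein to lose.

1. Divide the operated worms randomly between auxin and control plates, so that differences in surgery do not track treatment.
2. Include operated, tagged worms lacking TIR1 on both kinds of plate. They reveal effects of auxin itself and give a baseline for any depletion the driver causes without auxin.
3. Confirm loss of somatic fluorescence, because unchanged survival means little if the protein remains.
4. Score deaths on a fixed schedule with plate identities hidden, to keep expectations out of the counts.
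5. Compare the survival curves. If auxin shortens life only in the driver strain, conclude that the protein acts somatically to support longevity in animals without a germ line.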